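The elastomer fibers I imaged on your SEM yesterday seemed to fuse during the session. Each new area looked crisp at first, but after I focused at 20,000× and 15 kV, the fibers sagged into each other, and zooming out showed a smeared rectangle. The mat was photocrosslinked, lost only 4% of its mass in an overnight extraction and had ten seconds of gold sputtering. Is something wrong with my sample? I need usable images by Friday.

Your sample is very likely fine. A smeared rectangle where you focused is the signature of beam damage, and 4% extractables indicates a well cured network. Elastomer fibers shed heat and charge poorly, and ten seconds of gold probably left a discontinuous coating.

Mount a fresh, thin piece on carbon tape, with silver paint or copper tape connecting its top edge to the stub. Sputter about 10 to 15 nm of gold, often 60 to 120 seconds depending on the coater. Use 20 second bursts with pauses to keep it cool, and tilt or rotate the stub to cover the fiber sides.

Image at 2 to 3 kV with a small spot size and a working distance of 5 to 8 mm. Focus and correct astigmatism on a sacrificial patch, then shift to untouched fibers and capture immediately, averaging fast scans. Take the low magnification pictures first, and stay around 2,000 to 5,000× if that resolves your fibers, since 20,000× concentrates the dose sixteen times more than 5,000×. Zoom out afterward to check for a rectangle.

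Try to book a short session before Friday and bring a spare stub. If the fibers still move, add another 10 nm of gold and lower the current further, or use a cooled stage if available. Leave yesterday's damaged areas out of any diameter measurements.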